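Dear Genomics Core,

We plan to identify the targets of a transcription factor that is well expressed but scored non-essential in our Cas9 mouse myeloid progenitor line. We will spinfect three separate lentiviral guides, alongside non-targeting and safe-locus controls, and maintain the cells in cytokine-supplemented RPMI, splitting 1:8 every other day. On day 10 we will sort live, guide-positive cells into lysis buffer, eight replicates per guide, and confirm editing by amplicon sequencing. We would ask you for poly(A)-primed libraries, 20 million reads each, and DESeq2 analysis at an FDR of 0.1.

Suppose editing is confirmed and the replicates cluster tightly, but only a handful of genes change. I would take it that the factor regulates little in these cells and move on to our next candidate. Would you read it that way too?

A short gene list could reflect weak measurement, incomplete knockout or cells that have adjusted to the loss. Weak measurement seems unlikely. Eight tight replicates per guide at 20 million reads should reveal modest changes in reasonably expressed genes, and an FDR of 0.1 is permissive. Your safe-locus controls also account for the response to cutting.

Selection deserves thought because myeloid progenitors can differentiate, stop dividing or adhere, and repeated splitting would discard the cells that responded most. Could a response have come and gone by day 10? Your splits imply about fifteen doublings, enough for a disadvantage missed by a fitness screen to thin out the knockouts, or for the survivors to compensate. Sorting does not prevent this, since guide-positive cells can retain working alleles. A fourfold decrease appears as a 30% drop when 40% of cells are null, but under 8% when only 10% are.

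You would then see edited amplicons, tight replicates and a handful of changed genes, because every culture could fade alike. Those signs of quality would persuade you to discard a factor that might have hundreds of targets.

I would call that result inconclusive. Fading varies between systems, so check yours by adding a day 4 harvest, which allows time for editing and protein decay. Use eight replicates per guide and time-matched controls, and compare expression and frameshift fractions with day 10 before moving on.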